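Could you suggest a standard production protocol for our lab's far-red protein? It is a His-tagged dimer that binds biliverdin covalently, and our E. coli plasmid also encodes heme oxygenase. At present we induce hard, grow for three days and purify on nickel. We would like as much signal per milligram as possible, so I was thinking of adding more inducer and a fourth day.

Try less inducer first. Signal per milligram depends on how many chains receive biliverdin, and pushing expression probably adds chains that the oxygenase cannot supply. Even days of growth can leave most of them unfilled.

Split a starter between your present dose and a tenfold dilution of that dose. Analyze each purified batch by denaturing LC-MS of the intact protein, pooling the scans in which either form elutes. The holo form is about 583 Da heavier than apo. If they ionize alike, their deconvoluted intensities give occupancy as holo/(apo + holo). Adopt the condition with high occupancy and tolerable yield. Do not assume that one half is the maximum, since a dimer such as smURFP can fill both sites.

For the remaining empty sites, mix 40 µM gently induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum. Shake at 37 °C for 24 hours, repeat the nickel purification, and confirm that the apo signal has fallen. How well this transfers beyond smURFP is uncertain, so make the mass measurement part of every batch.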